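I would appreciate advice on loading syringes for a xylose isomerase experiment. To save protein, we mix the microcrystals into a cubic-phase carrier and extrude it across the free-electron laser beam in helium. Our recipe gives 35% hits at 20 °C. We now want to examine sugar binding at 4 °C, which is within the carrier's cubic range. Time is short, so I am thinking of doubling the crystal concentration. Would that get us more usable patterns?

Keep your present recipe for the first syringe, because cooling may supply the increase for you. The carrier can stiffen, swell to a larger diameter and collect in clumps that the pulses no longer knock off. With an unchanged nozzle, the beam may cross about twice as much material. That would nearly double a low hit rate, though yours has less room to rise.

Measure the widening with the X-rays firing, as it looks smaller without them. Take dozens of widths at each temperature and call the ratio of cold to warm means r.

Your current loading is λ = −ln(0.65) = 0.43 crystals per shot. For m = rλ, the hit fraction is 1 − exp(−m), and single-crystal yield is m × exp(−m).

If r is 2, hits reach 58%. A smaller proportion will index because of overlaps, but single-crystal frames rise from 28% to 36%, almost the maximum, which occurs near 63% hits. Doubling concentration as well would pull that back to 31%.

Little is known about how well this transfers between carriers, so test that first syringe before mixing the rest.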